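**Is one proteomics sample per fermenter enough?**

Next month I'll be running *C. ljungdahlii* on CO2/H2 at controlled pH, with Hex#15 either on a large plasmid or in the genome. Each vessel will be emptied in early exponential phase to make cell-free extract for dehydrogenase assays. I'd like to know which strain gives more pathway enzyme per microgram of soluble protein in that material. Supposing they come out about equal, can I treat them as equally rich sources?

**Best answer**

Yes. You are emptying the vessels in early exponential phase, so the level at that moment is the only one that reaches your assay tubes.

An early tie does cause trouble when people use it to predict butanol and hexanol output. If these fermentations continue to stationary phase, expect the plasmid strain's enzyme total to drop by over a third, even under selection, while the integrated strain's climbs by about half. Very unequal producers can thus look the same at first. Anyone choosing between them for production should match antibiotic, gas and pH, sample in early exponential and early stationary phase, and go by final titer.

Your cells will be lysed well before then, and a late sample would describe material you will never use.

Chill the cultures, pellet at 4,000 × g for 10 minutes at 4 °C, and store at −80 °C. Quantify the extracts against peptide standards, reading the individual dehydrogenases as well as the total. Stay with one sample per vessel, and if those levels agree, treat the strains as equally rich sources.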